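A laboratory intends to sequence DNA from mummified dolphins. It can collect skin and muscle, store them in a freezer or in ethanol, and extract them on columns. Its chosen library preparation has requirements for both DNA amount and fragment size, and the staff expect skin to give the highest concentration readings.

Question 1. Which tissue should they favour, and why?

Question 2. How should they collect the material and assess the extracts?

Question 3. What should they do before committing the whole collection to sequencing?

Answer 1. Frozen muscle from mummified dolphins gives less fragmented DNA than skin, even though skin gives more DNA of higher purity. They should therefore favour muscle, as following yield can sacrifice length. The difference is enough to meet integrity requirements for PCR-free and degraded-input libraries more often, though they should not rely on reaching standard whole-genome or long-read specifications. Shelter from the weather might explain it, but so might the extra disruption and digestion that skin receives.

Answer 2. They should remove a generous block of muscle, reaching the deep layers, from below and behind the dorsal fin, and store it bagged at −20 °C. Room-temperature 96% ethanol is the substitute when no freezer is available, at some cost in fragment length. Reserve skin belongs in 96% ethanol, which leaves its DNA less broken than freezing does.

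The essential measurement is fragment size, by agarose gel or automated electrophoresis, because a high concentration is no sign of intact DNA. Muscle readings may fall anywhere between nearly zero and about 100 ng/µL. Poor absorbance ratios alone should not disqualify an extract below about 20 ng/µL, where they are unreliable. More starting tissue is the first thing to try for a weak extract, and deeper muscle is worth trying for a fragmented one.

Answer 3. They should confirm the advantage in their own hands. It applies to common dolphins from western Portugal extracted with one column kit, and results are mixed across laboratories. Using a few carcasses, they should prepare frozen and ethanol-stored portions of both tissues and give all of them the same digestion time. A gel then shows overall length, while a long cetacean-specific PCR guards against mistaking microbial DNA for dolphin DNA. They should proceed with frozen muscle unless one of the other three preparations amplifies the long target better.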